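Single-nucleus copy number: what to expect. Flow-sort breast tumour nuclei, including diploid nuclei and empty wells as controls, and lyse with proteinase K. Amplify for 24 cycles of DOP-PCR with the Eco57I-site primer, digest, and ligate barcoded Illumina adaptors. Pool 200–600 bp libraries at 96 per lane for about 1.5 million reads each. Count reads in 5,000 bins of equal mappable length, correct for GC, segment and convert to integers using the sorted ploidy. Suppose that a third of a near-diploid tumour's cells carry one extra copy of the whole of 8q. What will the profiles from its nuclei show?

DOP-PCR samples a fraction of the genome, and copy number comes from the density of reads over long stretches. Here each bin spans roughly 0.6 Mb and receives up to about 300 reads. The long arm of chromosome 8, at roughly 100 Mb, covers around 170 bins.

The primer will favour some sites, but each bin averages many amplicons, and GC correction removes the main broad trend. To mimic this gain, the remaining bias would have to raise a whole arm by 50% in only some nuclei, while sparing diploid controls amplified with the same primer. Local amplification noise will not do that.

About a third of the tumour nuclei will therefore show 8q as a continuous segment at copy number three, about 1.5 times the two-copy baseline. The other tumour nuclei and the diploid controls will show two copies, and empty wells should yield few mapped reads. Any normal stromal or immune nuclei sorted with the tumour will lower the overall fraction carrying the gain.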